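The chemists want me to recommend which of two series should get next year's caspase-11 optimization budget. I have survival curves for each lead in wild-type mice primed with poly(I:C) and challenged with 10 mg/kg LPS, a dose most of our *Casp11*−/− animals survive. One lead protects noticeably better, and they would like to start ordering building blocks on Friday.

Death after moderate LPS doses can require TLR4 as well as caspase-11, even in poly(I:C)-primed mice. Our apparent winner might therefore be a TLR4 blocker.

Before ranking anything, I need the lowest challenge that reliably takes primed *Tlr4*−/− mice to humane endpoints while *Casp11*−/− mice keep an edge. I'll pilot around 25 mg/kg in PBS, a figure from just one colony. Perhaps only a quarter of caspase-11 knockouts will survive, and I must accept that. Then I'll retest both leads against vehicle, watching past 48 hours, and favor whichever protects without TLR4.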